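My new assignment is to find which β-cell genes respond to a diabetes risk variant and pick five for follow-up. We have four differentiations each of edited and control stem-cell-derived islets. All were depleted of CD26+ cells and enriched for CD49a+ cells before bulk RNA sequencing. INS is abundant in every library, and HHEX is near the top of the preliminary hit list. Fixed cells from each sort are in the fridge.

Before ranking anything, I must stain all eight samples for C-peptide and somatostatin. This sort can bring δ cells along with β cells, enough to form a sizable minority. HHEX is expressed in δ cells, so a shift in their share could look like gene regulation. Abundant INS cannot rule that out, and a C-peptide and SLC18A1 stain would not identify them. Carryover varies among labs and may be absent here, which is why I need our own counts.

I will spread the cells thinly and classify several hundred DAPI+ cells per sample as having either hormone alone, both or neither. The somatostatin-only count divided by all nuclei is the δ fraction.

Next I will compare that fraction between genotypes. If replication allows, I will fit expression against genotype plus δ fraction. If the two track each other completely, the model cannot separate them, and I will say so.

Finally, I will co-stain each candidate's product with insulin and with somatostatin. Clear β-cell signal with negligible δ-cell signal will favor it for my shortlist.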